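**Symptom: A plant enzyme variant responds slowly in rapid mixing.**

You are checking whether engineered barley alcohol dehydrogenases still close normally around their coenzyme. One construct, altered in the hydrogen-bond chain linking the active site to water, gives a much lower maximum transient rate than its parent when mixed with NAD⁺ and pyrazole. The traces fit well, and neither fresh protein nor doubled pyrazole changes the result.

**Possible cause:** The construct may close normally but deprotonate bound pyrazole slowly. That step is first-order, so it persists at any pyrazole concentration.

**Remedy:** Record tryptophan quenching with chemically different traps, such as trifluoroethanol and caprate, after confirming that they bind your enzyme. Vary coenzyme and trap, and compare limiting rates with the parent's. Closure that occurs before trapping cannot depend on the trap's identity, so a slowdown confined to pyrazole points to its chemistry. Estimate closure by globally fitting the fastest trap's curves. If all traps agree, keep your original assay.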